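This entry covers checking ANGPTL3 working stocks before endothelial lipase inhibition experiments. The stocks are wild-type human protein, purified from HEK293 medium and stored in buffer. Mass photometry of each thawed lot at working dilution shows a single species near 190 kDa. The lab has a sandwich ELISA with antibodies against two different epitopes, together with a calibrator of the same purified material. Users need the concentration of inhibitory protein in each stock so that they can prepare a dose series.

Use the existing ELISA in the normal way. Such an assay overstates inhibitory ANGPTL3 when a sample contains much inactive monomer, as human serum appears to. Here the single 190 kDa species shows that both stock and calibrator are trimeric, so total protein and trimer are effectively the same quantity. A separate trimer assay would add nothing.

1. Prepare the calibration series and blanks in the same diluent as the samples, so that buffer effects are shared.
2. Assay three dilutions of each stock in duplicate. This places some readings within the working range and exposes pipetting errors.
3. Fit the standard curve and multiply each in-range result by its dilution factor. Average the values if they agree, and repeat the assay if they do not.
4. Divide ng/mL by 190 to express the result as nM of intact trimer, because that is the inhibitory unit. For example, 1,900 ng/mL corresponds to 10 nM.
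5. Make the dose series from this value and record the lot number, so that each inhibition curve can be traced to its stock.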